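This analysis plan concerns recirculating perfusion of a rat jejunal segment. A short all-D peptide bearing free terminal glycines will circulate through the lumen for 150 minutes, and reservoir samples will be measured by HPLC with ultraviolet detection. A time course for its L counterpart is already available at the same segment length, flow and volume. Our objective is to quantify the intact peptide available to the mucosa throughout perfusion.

**Expected loss.** We will assume an initial half-life, h, of twice the L counterpart's. We will not treat exposure as constant, because terminal glycines cannot be made D and remain susceptible to brush-border enzymes despite their neighbors. Predicted final recovery is 2^(−150/h), with h in minutes, and will also be calculated for h/2 and 2h.

**Assay.** Calibration will cover 1% to 120% of the dose, with ultraviolet sensitivity verified in quenched perfusate. Using synthetic standards, we will resolve the parent from products lacking either or both terminal glycines. Any of these could predominate, whatever the L form yields, and coelution would exaggerate survival.

**Verification.** Support for the assumed ratio is slight, and results from different groups conflict. An initial perfusion will therefore supply six samples within two predicted half-lives, or within the run if that is shorter. Unless the plot curves, the slope of ln(concentration) against time will give a revised h = −0.693/slope.

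**Interpretation.** Concentrations will be corrected for water movement. Loss without accompanying fragments will prompt checks for absorption and binding to tubing.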